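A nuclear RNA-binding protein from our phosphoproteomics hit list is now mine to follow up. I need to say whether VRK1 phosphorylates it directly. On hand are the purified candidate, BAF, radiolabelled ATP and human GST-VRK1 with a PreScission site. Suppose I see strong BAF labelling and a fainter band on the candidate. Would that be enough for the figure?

It wouldn't, because free histone H3 gives that very pattern, and its labelling becomes undetectable when VRK1 loses GST, while BAF labelling holds steady. BAF can't validate my hit.

So I'll treat some fusion with PreScission protease for 22 hours at 4 °C and clear the GST and tagged protease on glutathione resin. Cut and uncut enzyme then go onto both BAF and the candidate in one experiment, at matching molarity and short of signal saturation. The figure will call my hit a VRK1 substrate only if the cut enzyme labels it.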